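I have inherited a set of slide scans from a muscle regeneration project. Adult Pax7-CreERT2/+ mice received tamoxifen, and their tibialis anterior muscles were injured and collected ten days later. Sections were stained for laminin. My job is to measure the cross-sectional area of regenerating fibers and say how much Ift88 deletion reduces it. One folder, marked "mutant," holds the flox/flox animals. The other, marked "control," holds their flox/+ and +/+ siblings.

Comparing the folders would be quick, but they hold three biological groups. The flox/+ mice had both Cre and tamoxifen, so their stem cells are down to one Ift88 copy. That can cost them cilia and regenerative capacity. Whether I measure repair with a microscope or a force transducer, impaired controls will make the mutant defect look smaller.

So I need each animal's genotype first. I will measure centrally nucleated fibers on coded images, take one mean area per mouse, and compare flox/flox with +/+ only. The heterozygotes get their own column.

The evidence for a one-copy deficit is sparse, and its extension to this muscle and readout is plausible but needs checking. I will calculate h = (wild type − heterozygote)/(wild type − knockout). If p is the heterozygous fraction of the control folder, using that folder whole would have erased a fraction ph of the effect.

If there are too few +/+ mice, I will ask for more. A nonsignificant gap between a handful of heterozygotes and wild types would not make them interchangeable.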